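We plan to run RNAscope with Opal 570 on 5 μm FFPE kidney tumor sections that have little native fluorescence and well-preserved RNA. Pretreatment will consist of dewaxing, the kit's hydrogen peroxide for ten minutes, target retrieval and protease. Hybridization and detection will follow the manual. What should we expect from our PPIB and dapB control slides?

Best answer: A reactive chemical meets your target before anything has recorded its position. When such a step destroys the target, later amplification has nothing to build on. In RNAscope, that concern applies to the alkaline peroxide photobleach used on strongly autofluorescent tissue. Done before hybridization, it impairs staining, probably because alkali degrades RNA, so it belongs after AMP3 and before the first HRP reagent and dye.

Your peroxide, however, is the kit's own block, which quenches tissue peroxidase and is designed to precede the probes. With so little background, you need no photobleach. Keep the block where it is, follow the manual, and expect distinct PPIB spots and an essentially blank dapB slide.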